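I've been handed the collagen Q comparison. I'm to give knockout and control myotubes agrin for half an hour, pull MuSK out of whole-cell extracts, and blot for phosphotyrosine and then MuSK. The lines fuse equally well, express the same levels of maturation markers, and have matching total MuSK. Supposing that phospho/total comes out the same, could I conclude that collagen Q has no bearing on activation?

The obvious worry is that the knockout differentiates poorly, but the matching fusion and markers answer that.

What bothers me more is that my denominator lumps together molecules with different chances of responding. Lumping can flatten a large effect in one component. In the illusion where a rubber hand is brushed beside one's visible real hand, a wrong-sided dummy weakens ownership but leaves the doubled touch strong, so averaging the two ratings can bury the change.

My responsive component is surface MuSK, since agrin can't get at the rest. Collagen Q loss can lower surface MuSK with the total intact. An equal ratio could therefore mean fewer receptors, each more heavily phosphorylated, and I'd have written off two effects as none. All I could claim is unchanged net phosphorylation.

So I'll plate sister dishes for labelling with impermeant biotin, keeping them free of agrin because activation can pull receptors inside. After streptavidin capture, I'll normalise MuSK to transferrin receptor. Within each replicate I'll scale everything to control and divide phospho/total by surface MuSK, then show overall phosphorylation, surface level and that quotient side by side.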